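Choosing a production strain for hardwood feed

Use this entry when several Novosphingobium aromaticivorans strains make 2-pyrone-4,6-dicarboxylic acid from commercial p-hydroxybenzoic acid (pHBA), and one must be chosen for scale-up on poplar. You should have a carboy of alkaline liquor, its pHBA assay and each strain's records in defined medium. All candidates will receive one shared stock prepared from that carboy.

1. Extract with ethyl acetate at pH 5.5, where stronger acids should stay behind. Oil from a pH 2 extraction can demand around four ammonium ions per pHBA, so your ranking could reflect salt tolerance.
2. Back-extract repeatedly into plain water, because colored material stays in the solvent. Assay the portions to confirm recovery.
3. Concentrate, neutralize with ammonium hydroxide, and divide ammonium molarity by pHBA molarity. Repurify or dilute if this greatly exceeds 1, since extra aromatics will not offset the inhibition.
4. Rank strains below roughly 100 mM ammonium, counting pH control, because conversion suffers above that.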